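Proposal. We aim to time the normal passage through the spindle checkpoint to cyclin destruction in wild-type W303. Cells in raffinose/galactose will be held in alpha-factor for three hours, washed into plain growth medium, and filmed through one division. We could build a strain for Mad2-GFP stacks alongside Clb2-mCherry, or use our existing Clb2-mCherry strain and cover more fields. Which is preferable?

Review. An arrest, a wash and a cyclin readout together raise the question of whether resuming really means being ready. After prolonged nocodazole treatment it often doesn't, and Clb2 commonly starts falling while Mad2 remains on kinetochores. The likely explanation is that slow reattachment leaves cells lingering under a weak inhibitory signal, which fluctuations can overcome.

That requires cells to be poised in mitosis while a disrupted spindle is rebuilt. Alpha-factor holds them in G1 with their microtubules intact. The mitosis that follows is unperturbed, kinetochores attach promptly, and wild-type cells normally satisfy the checkpoint before activating APC/C. The slippage rates seen after spindle poisoning don't apply.

Use the existing strain and take the extra fields. Average the Clb2 signal over mother and bud after subtracting background, and record when its sustained decline begins.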